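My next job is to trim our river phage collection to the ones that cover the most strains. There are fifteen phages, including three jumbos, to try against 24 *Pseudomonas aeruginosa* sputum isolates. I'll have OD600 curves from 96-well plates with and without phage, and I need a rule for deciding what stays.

I can't stop scoring where the controls plateau, as the conventional virulence index does. Some *P. aeruginosa* jumbos lyse later and would look nearly inactive.

I'll integrate all 24 hours and call an isolate sensitive when infected area divided by uninfected area is below 0.8, a usable rule though not proven more accurate. The cumulative ratio's first drop below 0.8 gives me speed separately.

I'll also spot dilutions for single plaques, softening the top agar from 0.5% to 0.3% for jumbos. Liquid-only hits stay unconfirmed, and nothing gets discarded before its full-day score.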